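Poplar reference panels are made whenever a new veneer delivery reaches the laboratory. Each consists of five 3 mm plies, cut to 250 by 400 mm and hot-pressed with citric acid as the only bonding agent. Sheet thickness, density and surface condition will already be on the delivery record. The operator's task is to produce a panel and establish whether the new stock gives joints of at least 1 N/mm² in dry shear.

1. Select smooth, light veneers, because uptake is more uniform.
2. **Treat only one side of each joint.** Coating both, as in ordinary gluing, risks severe delamination. Spray 13.4 g of 50% aqueous acid (134 g/m²) onto one face of each of four sheets, keeping the fifth bare.
3. Pencil a cross on the sprayed faces to prevent mix-ups, then dry at 60 °C for six hours to remove water.
4. Lay the sheets crosses up, grain aligned, and cap with the bare one, so that acid always meets untreated wood.
5. Press at 180 °C using 1.5 MPa (5 minutes), 3.0 MPa (10 minutes), 1.5 MPa (2.5 minutes) and 0.5 MPa (2.5 minutes). Heat drives esterification, while pressure provides close contact.
6. Inspect cut edges and measure shear. If plies part, first rule out overspray or a reversed sheet, since either can bring two coatings together.

Support for step 2 is qualitative. To verify it, run otherwise identical replicates with 6.7 g, and with 13.4 g, on both mating faces.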